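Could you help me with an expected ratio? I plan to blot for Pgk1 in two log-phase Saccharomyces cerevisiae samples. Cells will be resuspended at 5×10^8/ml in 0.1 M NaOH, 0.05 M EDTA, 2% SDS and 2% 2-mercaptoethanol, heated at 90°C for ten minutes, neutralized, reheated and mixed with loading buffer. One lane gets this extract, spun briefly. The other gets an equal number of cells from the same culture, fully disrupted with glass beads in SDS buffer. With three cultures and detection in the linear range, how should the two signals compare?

Equal cell numbers from the same culture should give about equal Pgk1 signals.

The alkaline lane would be weaker if much Pgk1 stayed inside unbroken walls and pelleted during the spin. However, hot NaOH and mercaptoethanol loosen the wall's mannoprotein layer and make it porous, while SDS dissolves the membranes and unfolds proteins. Log-phase walls are especially susceptible. Cell ghosts may remain, but Pgk1 is a soluble cytosolic enzyme of about 45 kDa that readily escapes them. Appreciable retention mainly concerns proteins anchored to the wall.

Expect a ratio close to 1:1 across your three cultures, within ordinary blotting scatter of roughly 20%.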